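When you extrapolate regional species richness from a sample with logseries abundances, it is natural to take the standard error from Fisher's 1943 variance for a species count. That standard error is far too small, even when the logseries holds exactly and the point estimate is sound. With 1% of a species-rich region sampled, the real standard error is about three to five times larger, with the worst gap in the smallest samples. Nominal 95% intervals cover the truth less than half the time.

The formula also falls short, more mildly, for the local count in a fixed area. A possible but unproven explanation is that it treats the number of individuals as fixed. Fisher's variance also levels off as area grows, at α ln 2 for diversity parameter α. That ceiling may worsen the regional shortfall, though extrapolation magnifying error in α could do that too.

Use the area-based variance instead. Under the logseries, it matches the real error and restores about 95% coverage, and it holds for regions 100 to 50,000 times the sampled area.

Start from the observed species count s, individual count n, sampled area a and regional area A. Solve s = α ln(1 + n/α) for α, set ω = aα/n, and estimate regional richness as S = α ln(1 + A/ω). Treat s as a binomial draw from S species with detection probability ln(1 + a/ω)/ln(1 + A/ω), and invert the joint information matrix for S and ω to get Var(S). With U = S − s, x = a/(a + ω) and X = A/(A + ω), a closed-form approximation is:

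Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

To check this shortcut, simulate about 1,000 samples from your fitted model, refit each, and compare the spread of estimates with your standard error. If the spread is larger, use the simulated interval. Don't validate against Chao1, ACE or the first-order jackknife, which under the logseries fall about a third to a half short at 1% sampling.

The interval excludes model error. Lognormal abundances can inflate the estimate by about 60%, and geometric abundances can double it. Assess local fit with a chi-squared or discrete-adjusted Kolmogorov-Smirnov test, but don't assume that passing rules out these biases. The method works for doubling the sampled area in Brazilian Atlantic Forest trees, but its coverage isn't established for large extrapolations in real communities or under spatial clumping.

For an extrapolated total, replace Fisher's variance with the area-based one and report S ± 1.96√Var(S), conditional on the logseries holding regionally.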